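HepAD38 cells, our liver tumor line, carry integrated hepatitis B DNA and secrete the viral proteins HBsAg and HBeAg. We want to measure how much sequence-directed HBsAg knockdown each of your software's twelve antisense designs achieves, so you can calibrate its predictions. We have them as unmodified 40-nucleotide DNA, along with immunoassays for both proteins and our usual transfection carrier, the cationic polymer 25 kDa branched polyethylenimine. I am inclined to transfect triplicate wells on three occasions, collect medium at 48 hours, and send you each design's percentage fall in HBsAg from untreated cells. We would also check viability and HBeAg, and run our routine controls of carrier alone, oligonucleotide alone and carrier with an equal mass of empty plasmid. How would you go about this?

To calibrate my predictions, I need the part of each HBsAg fall that depends on base pairing. A comparison with untreated cells also includes everything else transfection does, so I need to see whether the controls can separate those contributions.

Branched polyethylenimine is toxic, and fewer healthy cells would secrete less antigen. The viability check should catch substantial cell loss, although secretion can change without cells dying. Carrier alone is an imperfect match because free polymer behaves differently from complexed polymer. Oligonucleotide alone tells me little because naked, unmodified DNA enters poorly and is rapidly degraded.

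The plasmid comes closer, matching mass and charge. But a plasmid of several kilobases weighs as much as a couple of hundred 40-mers, and short single strands pack, release and bind proteins differently. No control therefore puts comparable DNA inside cells. That matters particularly here because nucleic acid polymers around forty bases long can inhibit HBsAg secretion without antisense pairing. This is chiefly a property of phosphorothioate molecules, so I am unsure how strongly carrier-protected ordinary DNA would do it. Still, any shared effect of these complexes could make all twelve designs look active.

Could HBeAg settle it? Its precore RNA spans the surface transcripts' sequence, so true antisense cleavage can lower both proteins, as can general stress. A selective HBsAg fall could instead reflect blocked secretion. Neither pattern proves specificity. If an irrelevant oligonucleotide left 50% of untreated HBsAg and a design left 40%, I would be fitting 60% knockdown when the sequence-directed figure was 20%. Replication would only make that error more precise.

I would keep your schedule and assays, but add two or three scrambled 40-mers of matching chemistry and similar composition, without viral complementarity, complexed at the same dose and carrier ratio on every occasion. Send me knockdown relative to their mean, alongside the raw values. I am confident that this is the sounder baseline for calibration.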